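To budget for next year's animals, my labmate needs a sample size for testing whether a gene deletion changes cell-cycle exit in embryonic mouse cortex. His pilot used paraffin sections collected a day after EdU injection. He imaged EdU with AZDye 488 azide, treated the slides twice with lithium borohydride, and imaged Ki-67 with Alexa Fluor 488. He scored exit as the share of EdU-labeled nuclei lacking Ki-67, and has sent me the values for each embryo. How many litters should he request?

Most people would put the pilot's mean and variance straight into a power calculation. Here, both are unreliable. Clicked AZDye 488 remains bright through two borohydride treatments, although similar dyes on antibodies fade. His Ki-67 images therefore include EdU, which pushes apparent exit toward zero in every embryo. That can also shrink the variance and make too few litters seem sufficient.

He should repeat the pilot staining from the existing blocks before requesting animals:

1. Detect Ki-67 in far-red and leave the 488 channel to EdU. Alternatively, image green Ki-67 first, bleach with 1 mg/mL lithium borohydride for 15 minutes, verify that it is dark, and then click, which still works after bleaching.
2. Include a neighboring section without Ki-67 antibody. The proportion of its EdU nuclei called Ki-67-positive estimates the false-positive rate.
3. Recalculate exit as EdU-positive, Ki-67-negative nuclei divided by all EdU-positive nuclei, and size the experiment from those values, allowing for clustering by litter.

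His present scores demonstrate neither exit nor continued cycling.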